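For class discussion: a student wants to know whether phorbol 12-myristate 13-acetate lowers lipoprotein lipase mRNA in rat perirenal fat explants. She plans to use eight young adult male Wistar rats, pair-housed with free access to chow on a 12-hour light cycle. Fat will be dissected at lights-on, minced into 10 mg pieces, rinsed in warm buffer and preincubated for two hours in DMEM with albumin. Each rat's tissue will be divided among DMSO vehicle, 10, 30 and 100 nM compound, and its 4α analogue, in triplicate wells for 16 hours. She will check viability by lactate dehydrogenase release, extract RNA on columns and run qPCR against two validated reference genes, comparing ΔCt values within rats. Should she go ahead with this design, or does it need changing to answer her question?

Sixteen hours of phorbol ester exposure can first activate and then deplete several protein kinase C isoforms. That would complicate a claim that kinase activation lowers the transcript, but the student asks only whether the compound lowers it. Either route would answer her question, and the inactive 4α analogue provides a useful check on nonspecific effects of a lipophilic phorbol ester. The exposure is also long enough to give a fairly stable message a reasonable chance to decline.

Lipoprotein lipase expression responds to feeding and time of day, and it may drift downwards in explants cultured without insulin. However, dissection occurs at a fixed time in fed animals, and each rat supplies its own vehicle control incubated for the same period. Drift is therefore shared across treatments and would matter mainly if the transcript approached the detection limit, which is unlikely for one so abundant in fat. Cutting injury is similarly shared, and rinsing and preincubation reduce its immediate effects.

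Albumin and tissue lipid will take up some of the compound, so the free concentration may be below the nominal value. A tenfold range reaching 100 nM gives reasonable protection against underdosing, while 10 mg pieces keep diffusion distances acceptable. Toxicity could mimic suppression, but lactate dehydrogenase release should reveal substantial damage, and two validated reference genes guard against a shifting denominator. Induction of genes in stromal cells could dilute adipocyte RNA somewhat, although her question concerns the whole explant. Tissue supply should also suffice, since fifteen wells at a rough 50 mg each need about 750 mg, which is plausible from both depots of an adult rat.

She should go ahead as planned, because none of these risks is likely to distort the comparison within rats. Confidence in the design is fairly high, and a dose-related fall that is absent with the analogue and unaccompanied by increased enzyme leakage would answer her question for these explants at sixteen hours.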